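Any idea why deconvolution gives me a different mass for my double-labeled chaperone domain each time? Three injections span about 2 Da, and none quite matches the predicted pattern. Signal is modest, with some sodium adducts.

Most likely the deconvolution is picking a different isotope peak each time. Many algorithms infer the monoisotopic mass from a natural-abundance averagine pattern, which doesn't describe a ¹³C/¹⁵N protein. With modest signal, noise then tips the fit by 1 or 2 Da. Incomplete labeling probably explains the mismatch with your prediction, since a 10 kDa domain at 99% enrichment averages 5 to 6 Da below its fully labeled mass.

The quickest test is to overlay the same raw charge state from all three injections.

- If the peak positions coincide and only their heights fluctuate, it's the fitting. Sum scans across the elution peak and across injections, then use a method that doesn't assume averagine, such as UniDec or MaxEnt1. Report the average mass of the envelope, with identical settings each time.
- If the apparent mass tracks the sodium level, adducts are biasing the result. They sit 22 Da apart, so they matter mainly when they overlap or are included in the centroid. Desalt on a C4 trap with a few minutes of washing to waste, use fresh solvents, and integrate only the unadducted envelope.
- If the raw peak positions move, check calibration against a background ion and recalibrate. This is more plausible on a low-resolution instrument, where 2 Da is a small shift in m/z.

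Once the mass is stable, compare it with an average mass calculated at realistic enrichment, starting from your isotope suppliers' values. Allow for initiator methionine loss, tag remnants and 2 Da per disulfide. A mass that is slightly low with a broader envelope points to lower enrichment, often from unlabeled starter culture. If resolved isotope peaks still miss by a small fraction of a dalton, check the prediction with a direct calculator such as emass, since MATLAB's isotopicdist can be off by that much near full enrichment.

For the next run, load two to three times more and include the unlabeled domain if you have it, since that checks both the construct and the processing. If the intact result is still ambiguous, digest a little and fit several peptide envelopes, which will confirm identity and give a better measure of overall enrichment.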